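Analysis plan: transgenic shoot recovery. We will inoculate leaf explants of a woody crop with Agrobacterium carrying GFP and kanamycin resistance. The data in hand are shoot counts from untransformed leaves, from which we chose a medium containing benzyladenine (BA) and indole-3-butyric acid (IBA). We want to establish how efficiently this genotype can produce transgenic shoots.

Those counts may greatly overpredict recovery, so we will choose the medium again using inoculated explants under selection. Because related auxins are not interchangeable, we will test both IBA and indole-3-acetic acid at 0.1–0.5 mg/L, crossed with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Auxin steps will be 0.1 mg/L, since the responsive range may be narrow. Each treatment will receive about 150 explants and keep its hormones from preculture through shoot formation. Media will be ranked by independent GFP-positive shoots per inoculated explant. Fluorescent callus will not count as success.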